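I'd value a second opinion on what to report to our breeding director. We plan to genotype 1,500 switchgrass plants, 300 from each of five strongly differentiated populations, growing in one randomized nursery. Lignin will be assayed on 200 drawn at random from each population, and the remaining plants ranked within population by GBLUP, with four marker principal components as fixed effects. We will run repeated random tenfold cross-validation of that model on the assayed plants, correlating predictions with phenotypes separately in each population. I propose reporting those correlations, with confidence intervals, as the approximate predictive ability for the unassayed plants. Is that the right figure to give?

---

The thing I need to establish is whether the cross-validation mimics the prediction that will actually be made. With five strongly differentiated populations, my first concern would be a correlation inflated by differences in population means. Here, though, correlations are calculated separately within populations, which is also how plants will be ranked, so those differences earn no credit. Four principal components should capture most of the separation among five groups, and computing them from markers leaks no lignin data.

Next I wonder about relatives falling on both sides of a fold. That would flatter predictions for unrelated material, but the 100 unassayed plants in each population come from the same pool as the 200 randomly assayed ones. They should have essentially the same relationships to the training set. Randomization in one nursery also makes systematic confounding of family with field position unlikely.

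Each fold trains on 900 plants, about 180 per population, whereas the final model uses 1,000. Even if accuracy rose with the square root of training size, the gain would be only about five percent, so any pessimism is slight. Holding out plants also shifts the estimated population mean away from them, but with 180 remaining, that disturbance should be small beside a useful genetic signal.

Sampling error is larger. For a correlation near 0.4 on 200 plants, the standard error is about 0.06, giving a 95% interval of roughly plus or minus 0.12. The intervals should therefore reflect sampling of plants, since repeated splits reuse the same individuals and their spread would be too narrow.

Yes, I am confident this is the right figure to give the director. I would report it as proposed, as the approximate within-population ability to predict measured lignin for the remaining plants in this nursery.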